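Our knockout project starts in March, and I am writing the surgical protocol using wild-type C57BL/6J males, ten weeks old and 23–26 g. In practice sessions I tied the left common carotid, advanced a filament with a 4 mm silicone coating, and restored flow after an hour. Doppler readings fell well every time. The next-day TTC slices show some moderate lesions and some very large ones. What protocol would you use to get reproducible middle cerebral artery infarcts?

Look at the posterior slices from your largest lesions first. I suspect they include hippocampus and thalamus. In roughly half of this strain, the posterior cerebral artery has no basilar connection and draws its blood from the carotid. Your tie cuts that supply, which can make a lesion about twice as large. A 4 mm coating can also cover the artery's origin, even without the tie. Your probe samples the middle cerebral territory and can miss both problems.

I would leave the common carotid flowing, switch to a 1.5 mm coating on a 0.23 mm filament, and tie off the pterygopalatine artery during occlusion to limit collateral supply. You need all three.

For exposure, loop a suture around the hyoid tip where the stylohyoid attaches and draw it gently toward the nose. Tie and cut the occipital artery, then move the posterior digastric belly laterally so you can see the pterygopalatine artery and spare the adjacent nerves. Place two distal ligatures on the external carotid and cut between them. Put a slipknot on the pterygopalatine artery.

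Introduce the filament through the external carotid stump, using suture tension there to stop bleeding. When the Doppler signal plunges, fix the filament at the stump. Neither the common nor the internal carotid should carry a tie or clip. At 60 minutes, remove the filament, seal the stump, and undo the slipknot.

If flow falls by 80% or less, recheck filament placement and the slipknot. At 24 hours, subtract surviving ipsilateral volume from contralateral hemisphere volume, divide by the contralateral volume, and multiply by 100. This edema-corrected figure should be around 25%.

Not every laboratory finds the same benefit, so test this on a few wild types and again on your knockouts. If posterior infarcts persist, measure the coating and confirm that the carotid stayed patent.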